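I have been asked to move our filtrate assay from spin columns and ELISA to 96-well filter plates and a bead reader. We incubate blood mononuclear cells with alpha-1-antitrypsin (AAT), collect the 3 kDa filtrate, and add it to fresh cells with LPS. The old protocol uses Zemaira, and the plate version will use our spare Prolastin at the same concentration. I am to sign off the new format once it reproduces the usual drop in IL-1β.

That criterion could fail a perfectly good platform. Suppression tracks AAT's free Cys232 thiol, abundant in Zemaira, whose purification includes reduction. From thiol-poor Prolastin I should expect roughly nothing, whatever its record against ATP-triggered release, where the ranking reverses.

I will buffer-exchange both lots, assay thiols fluorimetrically, and divide blank-corrected thiol molarity by protein molarity (77 µM at 4 mg/ml). Then I will validate the plates with thiol-rich material. Since the evidence rests on few donors, I will run Prolastin alongside it on the same donors' cells.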